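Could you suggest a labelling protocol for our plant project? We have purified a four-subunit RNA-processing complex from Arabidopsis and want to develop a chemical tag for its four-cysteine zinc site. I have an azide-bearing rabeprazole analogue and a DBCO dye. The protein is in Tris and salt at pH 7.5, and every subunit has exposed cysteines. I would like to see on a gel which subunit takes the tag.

Put N-ethylmaleimide (NEM) in at the same moment as the probe. Your tag attaches by a disulfide, and those exposed cysteines can remove it or acquire it themselves. If you block them only after labelling, an innocent subunit may already carry it. NEM caps them, whereas the zinc ligands are mostly protected and remain reactive towards the probe.

1. Dilute the complex to 0.2 mg/mL, keeping reductants and chelators out.
2. Add probe to 2 µM together with fresh NEM. Set up 0, 1, 10 and 50 mM NEM, because the benefit has not been established across proteins.
3. Stop at 10 minutes at room temperature by moving straight to the copper-free click reaction, then run a non-reducing gel.
4. Adopt the lowest NEM concentration that yields a crisp, selective band. Excess damages some zinc sites, so avoid reading intensity as the fraction tagged.

Check that the band is absent with the non-activatable thioether analogue and disappears on reduction. Then mutate several zinc ligands one at a time, as losing just one may leave labelling intact.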